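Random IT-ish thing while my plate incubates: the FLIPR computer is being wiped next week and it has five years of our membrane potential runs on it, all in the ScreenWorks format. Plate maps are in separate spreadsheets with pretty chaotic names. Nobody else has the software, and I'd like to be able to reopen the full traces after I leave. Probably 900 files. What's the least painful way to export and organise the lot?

Copy all the raw files and spreadsheets to two places today, then export the traces as text while ScreenWorks still runs. Organising can wait until after the wipe.

- Use batch export if your version has it, choosing the full time sequence for every well, with corrections off. Check a few files against the screen first.
- Keep original filenames and timestamps, and save the protocols, addition times and software version.
- Script one CSV index linking each run to its export and plate map. Match by date or barcode, resolving leftovers by hand.
- Before the wipe, confirm the file counts match and the exports open elsewhere.

Ask IT for a disk image, plus the installer and licence details, or simply to keep the old drive. That rescues anything the export misses.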